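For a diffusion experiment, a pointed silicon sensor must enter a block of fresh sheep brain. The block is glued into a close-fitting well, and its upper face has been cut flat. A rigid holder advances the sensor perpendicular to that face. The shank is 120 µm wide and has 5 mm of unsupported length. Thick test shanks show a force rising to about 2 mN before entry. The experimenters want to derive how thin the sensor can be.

The force peak arises because tissue indents and resists until the point breaks through. Until then, the shank is a compressed column, and its capacity depends on whether its tip can move sideways.

Such movement is a concern on ganglia and nerves, where a point can skate over a tough, curved sheath or roll the target. Those cases call for a fixed-free model, with effective length factor K = 2. This block is flat, secured and approached squarely, so the conventional fixed-pinned model is appropriate.

1. Take the required load as F = 2 mN. The thick test shanks provide a fair starting value because they do not lose the harder entries to buckling.

2. For a column clamped at one end and pinned at the other, the bending equation gives tan(x) = x, where x = L√(P/(EI)). Here P is load, L is unsupported length, E is Young's modulus and I is the smallest second moment of area. The first positive root is 4.49, so buckling begins at P = π²EI/(KL)² with K = π/4.49 ≈ 0.7.

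3. Substitute I = wt³/12 for width w and thickness t, and set P equal to F. Rearranging gives t = [12F(0.7L)²/(π²Ew)]^(1/3). With E = 169 GPa, the minimum is about 11.4 µm.

4. Measure F near that thickness using a short, stiff shank, and recalculate if it changes.

5. Add margin for force scatter and fabrication tolerance. If F remains 2 mN and a threefold load margin is chosen, multiply thickness by the cube root of three and round up to 17 µm. The predicted capacity is then about 6.7 mN.

6. Record force and video over repeated insertions into the mounted block. Look for a force drop at entry without bowing. Should any shank buckle, compare its failure load with predictions for K = 0.7, 1 and 2.

The experimenters can go ahead with the ordinary pinned design.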